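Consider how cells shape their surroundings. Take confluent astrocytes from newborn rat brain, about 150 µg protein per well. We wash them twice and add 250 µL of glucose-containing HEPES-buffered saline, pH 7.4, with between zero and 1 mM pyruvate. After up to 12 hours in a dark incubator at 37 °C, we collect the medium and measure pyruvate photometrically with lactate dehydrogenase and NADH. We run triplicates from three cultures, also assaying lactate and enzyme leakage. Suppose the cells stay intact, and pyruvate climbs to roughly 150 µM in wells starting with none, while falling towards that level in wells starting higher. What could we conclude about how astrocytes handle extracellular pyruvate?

We notice that glucose-fed astrocytes will also release lactate, probably reaching millimolar levels, and lactate is the product of our assay reaction. Could it hold that reaction back and distort the readings? Near neutral pH, the lactate dehydrogenase equilibrium favours pyruvate reduction so strongly that, with excess NADH, a few millimolar lactate leaves conversion essentially complete. We can trust the pyruvate values.

The amount also tells us something. At 150 µM, 250 µL holds about 38 nmol. Our cells contain very roughly 1 µL of water, so they would have needed tens of millimolar pyruvate to supply this from an existing pool. Since they remain intact, they must be making and exporting it. In wells starting higher, they show net uptake instead.

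Because the concentration approaches the same value from both directions, we conclude that these astrocytes both release and consume pyruvate, establishing an extracellular steady state of about 150 µM under our conditions. Reversible transport through monocarboxylate transporters, coupled to cellular metabolism, would readily explain that balance.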